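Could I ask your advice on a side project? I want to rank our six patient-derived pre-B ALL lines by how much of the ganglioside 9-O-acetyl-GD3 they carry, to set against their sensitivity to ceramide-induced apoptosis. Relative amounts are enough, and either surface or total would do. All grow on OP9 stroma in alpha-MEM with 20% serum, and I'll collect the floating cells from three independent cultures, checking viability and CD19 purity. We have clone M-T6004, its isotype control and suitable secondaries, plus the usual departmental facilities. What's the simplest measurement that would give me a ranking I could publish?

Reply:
The quickest option would be live-cell flow cytometry with M-T6004, so the choice turns on whether its signal would represent the molecule you want to name. The antibody recognises an O-acetylated disialyl end group, the CD60b epitope. GD3 carries that group, but in leukocytes it can also occur on longer gangliosides and on glycoproteins. Six patient lines may differ in those carriers, and flow would add them together. An isotype control cannot expose this, and loss of staining after esterase treatment would confirm only the acetyl dependence. That is a real risk to your ranking, and separating the lipids before staining addresses it.

Extraction raises the question of whether the acetyl group survives. Many ganglioside protocols remove phospholipids with alkali, which would convert your target to ordinary GD3. Neutral solvents and gentle drying avoid that, and ammonia should stay out of the running solvent. Extraction also includes internal pools, which is fine because total content suits your question.

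Material from the culture worries me less. Collecting floaters and checking CD19 should keep OP9 contamination small, while your viability check covers dying cells. Serum and stroma can donate gangliosides, but all six lines share those sources, washing removes loose material, and anything incorporated is part of what the cells carry when challenged with ceramide.

I would use high-performance thin-layer chromatography with an M-T6004 immuno-overlay. Extract equal numbers of washed viable cells in chloroform and methanol, partition and desalt the gangliosides under neutral conditions, and run all six lines together, one plate per independent harvest. Rank them by densitometry of the 9-O-acetyl-GD3 band, treating overlapping lines as ties. Include a dilution series of authentic standard to establish band position and linear range, and an alkali-treated duplicate in which that band should disappear. I am fairly confident this will support a publishable ranking where differences are around twofold or greater, whereas flow alone would justify only a claim about CD60b staining.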